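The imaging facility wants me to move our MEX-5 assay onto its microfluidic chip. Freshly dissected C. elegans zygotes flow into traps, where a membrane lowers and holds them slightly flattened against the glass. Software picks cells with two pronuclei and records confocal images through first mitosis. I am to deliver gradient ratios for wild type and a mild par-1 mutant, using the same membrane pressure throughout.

That membrane squeezes embryos just as a coverslip on a pad does, so what matters is their age when it comes down. A mild mutant clamped while polarity is forming may give unreliable ratios. Equal pressure does not solve this, since wild type usually withstands it. Nor does the software, because both pronuclei are visible before migration starts.

I will let the embryos polarize inside the adults and prime the chip before dissecting. For each trap, I will save the clamping time and a brief brightfield sequence. An embryo of either strain qualifies only if its maternal pronucleus had already set off toward the paternal one and it had not passed nuclear envelope breakdown. I will decide before opening the fluorescence channel. Anything younger or questionable gets flushed out, since holding it until it looks right defeats the purpose.

At envelope breakdown I will subtract untagged background from the anterior and posterior means, then divide the first by the second.

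I am borrowing a precaution from one mutant on agarose, so I will graph ratio against stage at clamping. If the earliest qualifying mutants drift or spread out, I will delay the cutoff for both strains and retest on a new load.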